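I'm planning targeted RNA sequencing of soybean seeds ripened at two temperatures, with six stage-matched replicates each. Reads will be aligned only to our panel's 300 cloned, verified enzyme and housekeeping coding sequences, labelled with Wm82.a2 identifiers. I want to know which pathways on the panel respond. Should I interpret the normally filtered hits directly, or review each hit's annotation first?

Warmth speeds development, but stage matching answers that concern. Trusting a hit list becomes risky when many of its entries draw on one unintended source, because they then rise or fall together and mimic a broad response.

The full Wm82.a2 annotation has such entries: dozens of ribosomal DNA segments listed as genes. Perhaps through unequal rRNA carryover, they can pass standard filters and fill a quarter to a third of one direction, so genome-wide lists need them counted separately.

That requires those models to be in the reference. Yours borrows the identifiers but contains only verified coding sequences, leaving rRNA reads nowhere to accumulate. Take the first route: normalize to your housekeeping set, apply your normal cutoffs and interpret the hits by pathway.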